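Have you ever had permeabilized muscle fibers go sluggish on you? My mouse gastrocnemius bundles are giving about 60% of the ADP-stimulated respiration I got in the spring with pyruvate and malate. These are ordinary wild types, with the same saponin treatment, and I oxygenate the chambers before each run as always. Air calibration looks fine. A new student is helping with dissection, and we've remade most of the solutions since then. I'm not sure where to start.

I'd suspect the remade solutions first, then fiber damage during dissection.

1. Make pyruvate fresh daily, and check that ADP and malate were neutralized. If extra ADP raises respiration, replace that stock. If glutamate restores it, suspect the pyruvate.
2. Add 10 µM cytochrome c after ADP. A rise above 10 to 15% suggests outer membrane damage, so tease more gently in ice-cold BIOPS and check the saponin stock.
3. Confirm that the student samples the same region and blots the same way before weighing. White gastrocnemius respires much less than red.

The quickest test is for both of you to prepare bundles from one mouse and run them in current versus fresh or borrowed solutions, with pH checked. If everything stays low, wash the chambers thoroughly with ethanol to remove residual rotenone or antimycin.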